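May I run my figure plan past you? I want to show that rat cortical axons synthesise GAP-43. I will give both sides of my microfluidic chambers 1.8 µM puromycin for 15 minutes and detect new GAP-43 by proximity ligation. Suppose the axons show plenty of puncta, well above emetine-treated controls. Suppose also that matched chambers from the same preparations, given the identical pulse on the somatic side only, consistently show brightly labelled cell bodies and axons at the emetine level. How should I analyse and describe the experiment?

On those readings, you can describe it as local synthesis and keep your protocol.

Labelling both compartments causes trouble when puromycin on the somatic side can produce signal in axons. That happens for Rtn-1C in nine-day rat cortical neurons, even with 750-µm grooves and a 15-minute pulse. Without a test for such crossover, axonal puncta from an intact, fully labelled culture have an unresolved origin.

Your matched chambers provide that test. The bright cell bodies show that the somatic pulse worked, and the axons at background show that it produced no detectable GAP-43 signal on the far side. Whatever causes crossover for Rtn-1C, you would have excluded it for your target and setup. The additional axonal signal therefore depends on the puromycin you supply to the axons.

Proceed with the ordinary analysis.

1. Keep the pulse at 1.8 µM for 15 minutes in both compartments and fix immediately, so that every replicate matches the conditions of the somatic control.

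2. Process the emetine controls alongside the other chambers. Pretreating axons with 40 nM emetine for 90 minutes is a suitable way to define background.

3. Choose fields using an axonal marker, without looking at the puncta, and use the same exposure and detection threshold throughout.

4. Divide puncta by axon length, average within each preparation, and compare with that preparation's emetine value. Treat independent preparations as your replicates.

5. Support antibody specificity in the normal way, by checking that GAP-43 siRNA applied to axons for 24 hours lowers the count.

6. Show the somatic-only chambers in the figure, with both compartments visible, so that readers can see the basis for your interpretation.

There is no need to repeat the series with a different labelling arrangement. Use the both-compartment data, and state that GAP-43 is synthesised in these axons.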